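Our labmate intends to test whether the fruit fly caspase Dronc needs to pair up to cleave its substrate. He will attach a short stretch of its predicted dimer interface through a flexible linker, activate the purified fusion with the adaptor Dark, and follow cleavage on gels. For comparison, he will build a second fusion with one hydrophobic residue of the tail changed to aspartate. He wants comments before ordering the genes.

The main change I recommend is to make the comparison tail a scramble. Take exactly the residues of the native motif, shuffle their order, and attach them at the same end through the same linker.

His design assumes that a substitution which ruins an interface also disarms a tail. Caspase-9 breaks that rule. F404D disrupts its self-association, but an appended motif bearing F404D still shuts down the full-length uncleavable enzyme on Apaf-1 apoptosomes. A scrambled tail leaves that enzyme fully active on purified apoptosomes. If his aspartate tail also inhibited, he could discard a sequence-dependent block as an artifact of fusion.

Whether Dronc behaves this way is unsettled, so the scramble is a starting choice that needs checking. He should run unfused Dronc, the native fusion and the scrambled fusion together at equal concentrations, with the Dronc form, Dark preparation and buffer intended for the project. The native tail should inhibit, and the scramble should match unfused Dronc. He should order those three genes and make that comparison his first gel.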